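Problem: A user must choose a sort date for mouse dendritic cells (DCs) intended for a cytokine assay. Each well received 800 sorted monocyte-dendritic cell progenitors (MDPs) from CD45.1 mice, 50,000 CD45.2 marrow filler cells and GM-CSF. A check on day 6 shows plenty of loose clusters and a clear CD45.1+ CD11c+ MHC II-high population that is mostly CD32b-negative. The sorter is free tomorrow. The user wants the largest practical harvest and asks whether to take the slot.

DCs accumulate in GM-CSF cultures at a pace set by the progenitor that was plated. The standard harvest at days 6–9 fails when wells are started from granulocyte-monocyte progenitors, Ly6C+ GMPs or FLT3-negative common myeloid progenitors. These are slow to produce DCs and call for a culture of about three weeks.

These wells were started from MDPs, whose DC output peaks by about day 7. The usual schedule is therefore correct, and the user should take tomorrow's slot. The lack of CD32b is expected for early MDP-derived DCs and is no reason to wait.

On day 7, collect floating and loosely attached cells by gentle pipetting, leaving the adherent macrophages on the plastic. Sort live CD45.1+ CD11c+ MHC II-high cells, excluding filler-derived and MHC II-intermediate cells. To record the yield, multiply the live cell count by the donor fraction and then by the DC fraction among donor cells. Proceed with the cytokine assay as planned, since keeping these wells for two more weeks would take them past their peak.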